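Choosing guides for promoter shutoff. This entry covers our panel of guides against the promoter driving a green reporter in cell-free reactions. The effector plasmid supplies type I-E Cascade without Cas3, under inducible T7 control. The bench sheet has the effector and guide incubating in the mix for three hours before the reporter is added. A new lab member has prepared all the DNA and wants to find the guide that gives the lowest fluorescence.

Follow the bench sheet. Delaying the reporter is a concern with type III-A Csm, which can lose all evident repression after pre-expression. For Csm, you would begin with all plasmids together and include early transcript targets. This panel uses Cascade, which blocks transcription by staying bound to DNA and represses more strongly after a head start.

1. Confirm that each promoter target has a suitable PAM, because Cascade needs one for efficient binding.
2. Include a nontargeting guide and a poor-PAM target. The first defines full expression. The second matters because pre-expression can also bring out modest repression at weak sites.
3. Combine the mix with the effector and guide DNA, using 1 nM effector plasmid as a starting point. Add 0.2 nM T7 polymerase plasmid and 0.5 mM IPTG to drive expression. Keep DNA amounts equal across guides so that the load on the extract is comparable.
4. Incubate for three hours at 29°C to let the complexes assemble. Treat the controls identically, since extract loses capacity as it ages.
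5. Add reporter to 0.5 nM in a final volume of 12 µL. Transfer two 5 µL portions to wells so that dispensing errors are easier to spot.
6. Start reading at once and continue for 16 hours at 29°C. Include mix alone to measure background.
7. Calculate (targeting − blank)/(nontargeting − blank) at the endpoint, which gives the fraction of expression remaining. If the poor-PAM target is on a separate reporter, give it its own nontargeting reaction.
8. Perform three independent experiments and compare conditions with Welch's t-test. Average the paired wells first, because they come from one reaction.
9. Choose the guide with the lowest reproducible ratio, provided it represses clearly more than the poor-PAM control. Treat guides that all reach background as tied, because the assay cannot separate them.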